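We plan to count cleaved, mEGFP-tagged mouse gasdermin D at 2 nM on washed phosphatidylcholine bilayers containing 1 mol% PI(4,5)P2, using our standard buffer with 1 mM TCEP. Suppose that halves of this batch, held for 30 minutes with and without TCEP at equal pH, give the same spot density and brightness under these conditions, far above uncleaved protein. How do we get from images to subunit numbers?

Each spot is protein that survived washing, and its fluorescent tags add together. Density therefore reports retention, while spot brightness divided by single-mEGFP brightness estimates fluorescent subunits. Since brightness describes only survivors, density must be read first.

In this system, 1 mM reductant can lower density, which is normally grounds for omitting it. Labs differ on that effect, so each preparation needs its own comparison. Your matched halves supply exactly that, with both quantities preserved well above background. Keep the TCEP, record spots per area, and calculate the brightness ratios.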